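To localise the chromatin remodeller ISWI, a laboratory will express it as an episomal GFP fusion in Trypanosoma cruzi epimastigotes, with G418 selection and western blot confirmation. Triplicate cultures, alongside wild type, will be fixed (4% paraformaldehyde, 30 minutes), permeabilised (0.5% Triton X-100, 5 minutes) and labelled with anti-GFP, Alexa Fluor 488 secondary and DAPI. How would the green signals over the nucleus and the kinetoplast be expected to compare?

ISWI works on nucleosomes, which are abundant in the nucleus and absent from the kinetoplast, where different basic proteins package the DNA. The nucleus is roughly 2 µm across and the kinetoplast roughly 1 µm long, and they are usually distinguishable with DAPI at a resolution near 0.25 µm.

Could the tag misdirect the protein? GFP adds 27 kDa to a protein of roughly 120–140 kDa. Both forms are too large to diffuse efficiently through nuclear pores and need active import. Nuclear signals are commonly internal and usually tolerate a terminal tag. Masking one would give cytoplasmic fluorescence, while reaching the kinetoplast would require mitochondrial import. An N-terminal tag could hide a mitochondrial presequence, but there is little reason to expect one on ISWI. Your western will reveal substantial cleavage to free GFP.

Episomal copy number also varies, so the brightest cells might exceed their chromatin binding or import capacity. That would add nucleoplasmic or cytoplasmic haze, but import over minutes should largely keep pace with synthesis in cells that divide about once a day. Five minutes in 0.5% Triton should adequately open these few-micrometre-wide fixed cells to antibodies.

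Expect clear green signal over the nucleus, possibly weaker in the nucleolus, and little or none above wild-type background over the kinetoplast. Brightness will vary between cells. The kinetoplast will often be the more intense DAPI spot, but it should have no matching green focus.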